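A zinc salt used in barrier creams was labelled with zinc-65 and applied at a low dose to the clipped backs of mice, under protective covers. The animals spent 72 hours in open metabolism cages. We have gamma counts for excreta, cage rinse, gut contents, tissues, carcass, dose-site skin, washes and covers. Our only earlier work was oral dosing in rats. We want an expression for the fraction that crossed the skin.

Add up the activity in the excreta and the body, and divide by the activity applied.

This follows from conservation of label. After decay correction, the dose D divides into surface material W, washed dose-site skin S, body burden B, excreta E and exhaled label X:

D = W + S + B + E + X.

The last three terms have crossed the skin, so the absorbed fraction is F = (B + E + X)/D.

Open cages leave X unmeasured. With carbon-14 that would matter, because mice dosed on the skin can exhale considerable labelled CO₂ even when orally dosed rats exhale almost none. Expired air would then need trapping. Here the tracer is zinc-65, which metabolism cannot turn into CO₂ or any other exhaled product. Therefore X = 0, and

F = (B + E)/D.

Take B as tissues, gut contents and remaining carcass, and E as urine, feces and cage rinse. Report S separately as potentially absorbable, and check that total recovery is 90–110%. The open cages were appropriate.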